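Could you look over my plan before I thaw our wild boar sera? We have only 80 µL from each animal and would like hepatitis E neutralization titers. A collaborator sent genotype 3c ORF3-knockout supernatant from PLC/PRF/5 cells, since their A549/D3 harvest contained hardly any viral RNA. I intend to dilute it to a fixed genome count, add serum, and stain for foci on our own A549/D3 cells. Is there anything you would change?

The essential change is to remove the viral envelope before adding serum. Poor release without ORF3 is what A549/D3 cells do, whereas PLC/PRF/5 cells shed abundant mutant particles with their membranes on. You could spend your samples collecting false negatives.

First, reserve a mock-treated portion. To the remaining clarified stock, add one-ninth its volume of 10% (w/v) sodium deoxycholate. Leave it at 37°C for 2 hours, then ultrafilter (50 kDa polyethersulfone, about 3,300 × g, 10 minutes), saving what is retained. Wash further with buffer if similarly handled virus-free medium proves toxic.

Next, measure infectivity and set the dose from that, since genome counts overstate this mutant's infectivity relative to wild type. It propagates poorly in A549/D3 cells, so confirm countable foci or use PLC/PRF/5.

Then rehearse with control sera on both portions. Look for orderly neutralization of treated virus by the positive serum alone. A shift to higher density in iodixanol will confirm membrane removal.

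Finally, thaw the boar sera and dilute them fourfold. Try about 100 focus-forming units with an hour at 37°C, and report the reciprocal dilution that halves the count.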